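A sample that has not been stabilised goes on changing while it stands. Separate a protein's paired form from its single form, for example, and it can slowly become a mixture again in the refrigerator. Failure to crystallise then reflects the wait, and says little about the form originally collected.

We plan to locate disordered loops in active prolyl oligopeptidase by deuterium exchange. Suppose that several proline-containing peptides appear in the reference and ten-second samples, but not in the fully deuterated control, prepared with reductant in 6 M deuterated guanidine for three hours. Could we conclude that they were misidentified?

Only the control has a long wait, during which its original contents can become something else. As with the crystals, absence may reflect age. This enzyme can cut itself after proline and alanine even in guanidine, despite preferring short substrates, probably because unfolding exposes those sites. Rejecting the peptides could discard real loops. Unlike pairing, cleavage cannot be reversed, so it must be prevented.

1. Treat folded enzyme with an active-site inhibitor, starting with a 13-fold molar excess for 30 minutes at 25 °C. Confirm inhibition.
2. Prepare a solvent-only tube as well, because covalent inhibitors can mask the catalytic peptide.
3. Deuterate both as planned and compare them with the reference.
4. Attribute losses rescued by inhibitor to self-cleavage, and correct those peptides using the inhibited control.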